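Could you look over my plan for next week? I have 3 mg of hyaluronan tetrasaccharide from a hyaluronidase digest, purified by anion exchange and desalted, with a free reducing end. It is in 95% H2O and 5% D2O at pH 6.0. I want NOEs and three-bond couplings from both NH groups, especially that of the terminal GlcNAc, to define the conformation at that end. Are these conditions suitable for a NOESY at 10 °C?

Your sugar has a free reducing end, so both NH groups are ordinary acetamides, and pH 6.0 is suitable.

A search into alkaline conditions is needed when reductive amination with 2-aminobenzoic acid introduces an aniline NH that must be seen alongside the amide. That proton appears to exchange through protonation even above neutrality. Your molecule has no such proton. Adding base would only speed amide exchange and risk epimerizing or degrading the terminal residue.

Go ahead as planned. Confirm the pH, equilibrate at 10 °C, and check the amide region in a 1D spectrum, using water suppression that avoids presaturation. Assign the signals with TOCSY and a carbon HSQC. Expect separate signals for the alpha and beta anomers at the reducing end, and keep their restraints separate.

Measure the NH to H2 couplings from a well-resolved 1D spectrum, then collect the NOESY. If the cross-peaks are weak although the amides are sharp, try ROESY, since a molecule this small can tumble at a rate where the NOE nearly vanishes.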